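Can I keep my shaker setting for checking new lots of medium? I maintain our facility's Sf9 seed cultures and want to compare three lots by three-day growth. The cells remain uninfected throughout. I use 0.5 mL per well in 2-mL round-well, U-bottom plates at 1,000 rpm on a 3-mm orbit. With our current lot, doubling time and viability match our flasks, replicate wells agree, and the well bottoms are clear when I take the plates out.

People usually keep whatever speed grows healthy Sf9, and that fails when the plate later holds Hi5 or swollen, infected Sf9. Those larger cells sink faster and need about 1,200 rpm in this format, even for virus amplification.

Your cells remain uninfected, however, so you have validated the setting on exactly the cells and volume you will use. Keep 1,000 rpm. Seed all lots at equal density in replicate wells, include the current lot as a reference, and compare doubling time and viability over the three days.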